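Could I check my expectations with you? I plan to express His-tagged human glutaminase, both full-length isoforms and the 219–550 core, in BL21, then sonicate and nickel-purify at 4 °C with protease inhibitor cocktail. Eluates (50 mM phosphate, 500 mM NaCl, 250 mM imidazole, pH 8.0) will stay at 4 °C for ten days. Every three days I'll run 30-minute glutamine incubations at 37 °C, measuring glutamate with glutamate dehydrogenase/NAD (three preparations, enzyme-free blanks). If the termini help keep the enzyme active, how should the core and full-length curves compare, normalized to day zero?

What catches my eye is ten days in a single-step nickel eluate. Traces of bacterial protease can come through, and inhibitors added at lysis will not necessarily protect the protein afterwards. Since your assay reads only glutamate, a core that was being digested would look like one that was intact but losing activity.

How likely is that to produce your difference, though? The core would have to be destroyed considerably faster than the full-length proteins. BL21 lacks Lon and OmpT, the column removes most of the remaining proteases, and 4 °C slows whatever is left. All three constructs get the same treatment. Also, residues 219–550 correspond closely to the compact catalytic domain, while the full-length isoforms carry the flexible stretches that proteases cut most readily. Trace proteolysis should therefore trim those first, making them more like the core and narrowing the gap. If the core became vulnerable because it unfolded without its termini, that would itself be the instability you are looking for. So I don't think degradation changes the prediction.

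If the termini help maintain activity, all three curves will start at 100%, and the core should fall faster, lying progressively below both full-length isoforms on days 3, 6 and 9. The full-length curves should stay flatter, though they may decline too. They need not match each other, because the isoforms have different C-termini. I couldn't predict the half-lives from the design alone.

Subtract the blanks, normalize each preparation to its own day-zero value, and compare decay rates across the three preparations. Keep the absolute starting activities alongside, since normalization hides any difference in initial activity. A consistently steeper core curve would support a stabilizing role for the terminal regions in this buffer, while overlapping curves would mean no detectable benefit over this period.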